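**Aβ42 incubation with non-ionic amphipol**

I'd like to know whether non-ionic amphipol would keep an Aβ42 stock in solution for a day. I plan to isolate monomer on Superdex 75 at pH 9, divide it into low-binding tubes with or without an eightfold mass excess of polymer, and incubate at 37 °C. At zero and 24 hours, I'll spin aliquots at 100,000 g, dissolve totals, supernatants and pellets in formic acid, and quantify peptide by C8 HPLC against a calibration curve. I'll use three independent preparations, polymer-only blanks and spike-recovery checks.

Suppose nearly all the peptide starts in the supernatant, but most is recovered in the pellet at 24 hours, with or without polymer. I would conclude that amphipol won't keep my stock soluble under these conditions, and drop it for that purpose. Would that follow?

The main way this result could mislead is if the spin pelleted peptide that the amphipol was successfully holding in solution. Non-ionic amphipols are sugar-rich and fairly dense, and HPLC recovery checks say nothing about why material sediments. However, small peptide–polymer particles should sediment at roughly a few Svedbergs, too slowly for an ordinary clearing spin to remove most of them. Your zero-time sample also tests this, since the same polymer and spin leave nearly everything in the supernatant. Pelleting a day later therefore implies that much larger assemblies have formed.

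Those assemblies might be fibrils, amorphous aggregates or large clusters containing polymer, and the tube could still look clear. Your assay cannot distinguish them, but that matters for a claim about mechanism. A stock that loses most of its peptide on ultracentrifugation has failed a reasonable practical test of solubility in any of these cases.

Adsorption to the tube could imitate precipitation if formic acid stripped peptide from the walls into the pellet fraction. Low-binding tubes reduce that risk, and rapid adsorption during the spin would also appear at zero hours. Incomplete dissolution of aggregates would understate the pellet, which works against your supposed finding. Polymer interference with the C8 measurement is covered by blanks and spikes, while measuring totals alongside both fractions exposes missing material.

Aβ42 generally aggregates more slowly at pH 9 than near neutrality, so stray seeds could contribute. Yet freshly isolated monomer from three independent preparations is a fair test of the stock you would really use. A higher polymer ratio or colder storage might work, but your conclusion does not claim otherwise.

Yes, I am fairly confident that your conclusion would follow, and I would proceed as planned. With that result, the risk of wrongly rejecting this amphipol at an eightfold mass excess, in this buffer, for a day at 37 °C is low enough to drop it for that purpose.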